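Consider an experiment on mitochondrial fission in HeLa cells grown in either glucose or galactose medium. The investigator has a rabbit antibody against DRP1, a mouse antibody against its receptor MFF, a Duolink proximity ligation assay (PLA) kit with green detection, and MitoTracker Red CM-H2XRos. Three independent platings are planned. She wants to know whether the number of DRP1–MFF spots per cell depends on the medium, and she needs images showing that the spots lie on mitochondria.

Most people would load MitoTracker, fix, run PLA, and read number and position from the same cells. However, loading this dye can reduce the number of spots detected. Identical staining may not cancel the loss, because uptake follows membrane potential, which may differ between media. Evidence is limited to 500 nM for 30 minutes with green detection, and no correction factor exists.

Seed two parallel sets of coverslips for each medium and plating. Keep the counting set and its primary-omission controls free of dye. Load the localization set alive, at 500 nM for 30 minutes. Then fix both and run PLA together, mounting with DAPI.

On the dye-free set, project whole-cell z-stacks, apply one threshold chosen from the controls, and divide total spots by nuclei. Use the stained set to show overlap in single planes and to measure mitochondrial volume, substituting immunofluorescence if potential differs. If content changes, also report dye-free spots per unit of content. To check the loss yourself, count stained and unstained coverslips under identical imaging.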